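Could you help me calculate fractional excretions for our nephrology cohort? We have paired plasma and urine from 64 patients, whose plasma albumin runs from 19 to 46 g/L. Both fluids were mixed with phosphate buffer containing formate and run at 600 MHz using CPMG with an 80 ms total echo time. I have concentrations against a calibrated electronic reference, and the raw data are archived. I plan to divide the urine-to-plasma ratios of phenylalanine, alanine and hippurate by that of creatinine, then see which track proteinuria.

Fix the concentrations before forming ratios. CPMG suppresses signal from protein-bound molecules, so plasma values can read up to about a third low. The loss differs by compound and patient, so dividing by creatinine will not cancel it. Because albumin tends to fall as proteinuria rises, it could even create your trend.

Fortunately, binding in fast exchange broadens the remaining peak in step with the loss, so your archived spectra hold the correction.

1. Keep your electronically referenced concentrations, adjusted for dilution, as the visible values.
2. Run well-shimmed, protein-free standards of your metabolites and formate, matching the buffer, temperature and apodization.
3. In the standards, every plasma and every protein-rich urine, fit the full width at half maximum, in Hz, of formate and one resolved line per metabolite, including creatinine. Deconvolve multiplets and inspect the fits, since a 0.1 Hz error moves the factor by about 0.06.
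4. Subtract the standard's formate width from the sample's. Formate does not bind protein, so this is the shim difference.
5. Calculate broadening as the metabolite's sample width minus its standard width minus the shim difference. Clearly negative values suggest a bad fit or reference.
6. Calculate Total = Visible × (0.567 × broadening + 0.9984) for each metabolite in each sample. Add no T₂ correction, which would count the loss twice. Incomplete T₁ recovery remains uncorrected.
7. Check against certified reference plasma or methanol-extracted aliquots, because these coefficients come from one spectrometer, although at your settings. Aim for agreement within about 10%.
8. Compute fractional excretions from the results, describing them as based on linewidth-corrected estimates of total concentration.

Hippurate needs another assay if its plasma peaks have vanished, as they can through strong binding. Slow exchange or unresolvable overlap also defeats the correction.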